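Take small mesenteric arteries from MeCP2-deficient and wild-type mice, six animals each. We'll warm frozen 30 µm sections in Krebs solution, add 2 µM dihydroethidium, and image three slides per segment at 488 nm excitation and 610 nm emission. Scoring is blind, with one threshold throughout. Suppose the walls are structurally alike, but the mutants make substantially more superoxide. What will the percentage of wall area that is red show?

Dihydroethidium oxidation yields red products that brighten on binding DNA, so the signal will be mainly nuclear. More superoxide pushes more pixels above a fixed threshold. The area could plateau if wild-type nuclei were already all positive, but 2 µM dye with a sensible threshold should leave room for an increase.

Elastin also fluoresces under 488 nm light. However, its emission is mostly green, and structurally similar walls will contribute a similar tail at 610 nm. To hide the difference, it would have to dominate the thresholded area, which is unlikely for the thin laminae of these vessels. A dye-free section would show this background.

Handling has side effects too. Freezing damages membranes, warm Krebs solution dilutes soluble substrates while allowing oxidases to resume work, and air and illumination oxidise some dye independently of superoxide. These effects alter absolute brightness, but they act on both genotypes, and such sections generally retain enough activity to reveal a substantial difference.

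The percentage of red wall area should therefore be higher in the MeCP2-deficient arteries. It will give the correct direction, although its fold change will not equal that of superoxide production. Suppression by a superoxide scavenger would confirm the source of the extra signal.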